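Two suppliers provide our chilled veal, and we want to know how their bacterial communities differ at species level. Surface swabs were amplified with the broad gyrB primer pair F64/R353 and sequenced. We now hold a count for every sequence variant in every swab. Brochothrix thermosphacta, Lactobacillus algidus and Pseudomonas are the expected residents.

Each Brochothrix or L. algidus genome offers these primers two targets, gyrB and its paralogue parE, giving about four parE reads per gyrB read. Pseudomonas yields only gyrB.

Suppose Brochothrix and Pseudomonas each produce 1,000 reads. Retaining only gyrB leaves 200 against 1,000, turning one half into one sixth. Adding parE back removes that distortion.

Therefore, classify variants against both genes. With g and p denoting each species' gyrB and parE counts, its abundance is (g + p) / Σ(g + p), summed over the swab's species, without halving. Cross-check with 16S, because Brochothrix can still be greatly underestimated.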